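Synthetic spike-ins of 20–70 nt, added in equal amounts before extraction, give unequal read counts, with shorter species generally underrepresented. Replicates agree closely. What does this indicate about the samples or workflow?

This indicates a reproducible technical bias, most likely loss of short molecules during extraction or cleanup. Because the spike-ins are synthetic, it doesn't in itself suggest poor samples, but endogenous species of similar length are probably undercounted too.

The causes worth checking, in order, are:

1. Purification favours longer molecules. Standard columns and beads recover the shortest species poorly. Use a small nucleic acid protocol, typically with about 60% ethanol for silica binding. SPRI binding depends steeply on length even with isopropanol added: at 7.5% PEG and about 40% isopropanol, most single-stranded DNA under 40 nt stays in the supernatant. Raising isopropanol to about 55% helps at 30 nt but still loses most 20-mers, so prefer silica or precipitation before adapter ligation. RNA may bind differently, so check recovery with a short and a long spike-in. If precipitating, add glycogen.
2. Size selection or analysis removes short inserts. Adapter dimer removal can take the shortest libraries with it, so widen the window. Also check adapter trimming and set the minimum read length to about 15 nt.
3. Ligation or reverse transcription favours certain sequences. Suspect this if spike-ins of similar length differ widely. Adapters with randomised ends and PEG in the ligation reduce ligation bias.
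4. The pool isn't equimolar. Verify the stock concentrations, though mixing equal masses would favour short species, the opposite of your result.

Check the trimming and mapping logs first, since that costs nothing. Then add the same pool before extraction to one aliquot and after extraction to another, and prepare a library from the pool alone. If late addition restores the short species, extraction is responsible. If all three are skewed, look at library preparation or the pool. If only the pool alone looks even, the sample is interfering with library preparation.

Your existing data should still support comparisons of the same species across similar, identically processed samples. Comparisons between different species are unreliable, and an absent short species may simply have been lost. If the bias persists and you need absolute amounts, measure key targets by qPCR against matching standards carried through extraction.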